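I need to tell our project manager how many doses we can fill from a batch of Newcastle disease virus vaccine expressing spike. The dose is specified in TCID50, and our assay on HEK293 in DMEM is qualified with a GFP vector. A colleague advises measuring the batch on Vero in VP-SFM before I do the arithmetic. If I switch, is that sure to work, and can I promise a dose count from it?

Yes, switch, and expect a higher titer. Spike-expressing vector reads lower on HEK293 in DMEM than on Vero in VP-SFM, so your present assay would understate the dose count. Your qualification cannot reveal this, because the GFP vector reads similarly in both. The gap is established for one spike vector in the LaSota strain, so a rise is not guaranteed for another backbone, though Vero remains the default.

The fix does not depend on knowing the cause. Whether HEK293 cultures hide infected wells or support less infection, Vero in VP-SFM is the more sensitive assay. Change both cells and medium, since their contributions have not been separated.

Test the vaccine batch itself on 15,000 adherent Vero cells per well, seeded a day earlier in VP-SFM with 4 mM GlutaMAX. Apply 100 µL serial dilutions with 1 µg/mL trypsin, include uninfected controls, score on days 4 and 7, and use Spearman–Kärber.

The coefficient of variation is about 35%, so give your manager a rounded estimate: the Vero titer multiplied by the fillable volume, divided by the TCID50 per dose.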